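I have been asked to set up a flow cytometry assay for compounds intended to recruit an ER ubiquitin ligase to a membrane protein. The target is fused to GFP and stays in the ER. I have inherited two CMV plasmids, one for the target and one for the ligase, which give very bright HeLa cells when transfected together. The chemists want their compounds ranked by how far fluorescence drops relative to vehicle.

Ordinarily I would keep the brightest condition, but that could make good compounds look inactive. So much target may swamp the native factors that ubiquitinate and extract it, and more ligase cannot substitute for them.

My first job is therefore to move the target to a gentler promoter, such as SFFV U3. The ligase can keep CMV. Merely diluting the old plasmid could leave some cells overloaded.

I will try 50 to 500 ng of target plasmid per six-well culture well, with total DNA fixed. Using a known active compound, I will calculate treated over vehicle fluorescence, divided by that ratio for an unrelated GFP fusion in the same vector. I want the dimmest reliable condition, where less target no longer lowers this value. Only then will I adjust the ligase, choosing a dose that preserves fluorescence in vehicle. Hits will get a chase to confirm turnover.

The promoter advice rests on narrow, qualitative evidence, so my titration must show whether it applies to this target.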